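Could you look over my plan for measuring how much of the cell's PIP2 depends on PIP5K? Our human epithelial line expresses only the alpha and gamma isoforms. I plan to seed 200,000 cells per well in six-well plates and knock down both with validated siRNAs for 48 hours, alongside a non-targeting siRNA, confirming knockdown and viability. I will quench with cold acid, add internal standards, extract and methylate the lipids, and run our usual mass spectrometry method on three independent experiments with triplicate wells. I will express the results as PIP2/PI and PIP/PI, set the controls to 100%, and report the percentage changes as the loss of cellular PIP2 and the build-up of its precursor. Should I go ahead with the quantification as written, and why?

Your ratios report changes in PIP2 and PIP only if PI per cell stays constant, so that is the assumption to examine.

Poor knockdown and cell death are covered by your checks, and compensation by the beta isoform is unlikely in a line that doesn't express it. Cold acid limits turnover during harvest, while internal standards correct for recovery. Dividing by PI also corrects for differences in cell number, which is why it is usually attractive.

However, PI is the upstream substrate of the pathway you are perturbing. Its pool is much larger than those of PIP and PIP2, so simple backing up of substrate should barely move it. But over 48 hours, its size depends on synthesis and consumption. PIP2 hydrolysis by phospholipase C feeds PI resynthesis, and PI4P drives lipid exchange at the endoplasmic reticulum, where Sac1 converts it back to PI. Sustained knockdown could therefore reset PI in either direction, and nothing in your plan excludes that.

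For illustration, if PI rose by 30% with PIP2 unchanged, the ratio would be 100/1.3 ≈ 77% of control, suggesting a loss that never occurred. The same rise would completely hide a 30% increase in PIP. Replication would only reproduce that bias.

I would run the experiment but change the quantification. Measure cell number in matched wells, and use your internal standards to report PI, PIP and PIP2 each per cell, keeping the ratios as summaries if PI proves stable. Also, describe the results as net changes in total PIP and PIP2, since the usual method doesn't resolve positional isomers, and residual enzyme or slower breakdown may mask dependence on PIP5K.

I expect PIP to rise and PIP2 to fall less than the enzymes do, with moderate confidence. A shift in PI is only a risk, but I am confident it needs checking.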